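Can identical treatment be unfair? Consider bacteria that indole protects from an antibiotic. A mutant may need a different indole dose, possibly because it balances stress and defence differently. Offer only the dose that protects the original strain, and you may declare the mutated gene essential when protection has merely moved.

Consider also the doughnut-shaped pattern in the activity of the brain's grid cells. Recordings show it better when their most active moments are analysed, but simulations lacking oscillations win under random sampling, probably because their peaks are noise. In each example, the chosen setting sits closer to one candidate's ideal. Apply this to the following exercise.

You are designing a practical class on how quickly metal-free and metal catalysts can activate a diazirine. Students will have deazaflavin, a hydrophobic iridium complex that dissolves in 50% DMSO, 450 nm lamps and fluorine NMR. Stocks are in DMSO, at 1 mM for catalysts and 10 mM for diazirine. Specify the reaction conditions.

The solution starts by recognising that dissolving the more awkward candidate invites a single recipe for both. Solvent would then tilt the comparison as dose and sampling do above. The direction must be learned from the chemistry: illuminated deazaflavin transforms DMSO into dimethyl sulfone and is destroyed more quickly in consequence. Using 50% DMSO throughout would teach the class that the metal-free catalyst is feebler than it is.

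Have students prepare deazaflavin in 980 µL of phosphate-buffered saline, pH 7.4, adding 10 µL each of diazirine and catalyst stocks for just 2% DMSO. They should prepare iridium at the same concentrations in 1:1 DMSO/water, and then swap media for a second pair. After 10 minutes of argon, they should irradiate for 1, 2, 5 and 15 minutes and report all four curves, taking the buffer curve as the measure of what deazaflavin can do.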